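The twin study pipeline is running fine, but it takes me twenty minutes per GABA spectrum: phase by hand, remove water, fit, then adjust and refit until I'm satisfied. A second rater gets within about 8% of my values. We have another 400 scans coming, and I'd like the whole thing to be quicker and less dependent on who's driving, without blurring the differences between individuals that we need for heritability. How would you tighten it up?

Replace the manual steps with one scripted pipeline, and stop refitting by eye, which is probably where most of the rater difference enters. I'd use Osprey on the raw transients, with robust spectral registration, automatic phasing and water removal, and one fixed model including the co-edited macromolecules and a stiff baseline. Gannet is simpler if you only need GABA+. Either runs unattended.

Tune it on 30 to 40 existing scans spanning your data quality, then freeze the settings and version and reprocess everything, old scans included. Fit each spectrum independently, without pulling amplitudes towards a group mean, so individual differences survive.

Choose settings by test-retest intraclass correlation, or split halves of the transients if you have no repeats. A low coefficient of variation alone can reward a method that flattens everyone, and tuning on twin correlations would bias heritability. Small residuals can mislead too: especially without a macromolecule component, GABA can broaden over an unrelated 3.2 ppm feature, which may blur individual differences. Plot the mean components and reject settings that do this. In the full sample, check that GABA+/water before tissue correction rises with grey matter fraction. Your manual values are a useful cross-check, but expect an offset.

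Keep a brief visual check, blind to pair and zygosity, with preset limits for linewidth, drift and fit error. Failures get one predefined rescue attempt, then exclusion.

Finally, account for tissue composition and scan session in the twin model. Co-twins scanned back to back share scanner conditions, which can masquerade as shared environment.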